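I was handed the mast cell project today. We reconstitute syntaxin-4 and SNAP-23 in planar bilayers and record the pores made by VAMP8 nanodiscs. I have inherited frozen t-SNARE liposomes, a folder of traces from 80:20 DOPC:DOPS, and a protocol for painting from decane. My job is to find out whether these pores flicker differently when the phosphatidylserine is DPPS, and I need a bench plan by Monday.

The inherited protocol assumes that every lipid dissolves in decane, and DPPS will not. I could get no membrane or, worse, a convincing one that is short of DPPS. I cannot trust heat or a chloroform premix to prevent that. Staying with DOPS would discard the chain packing I was asked about. I will therefore put the lipids down from water and bring in decane last.

1. I will suspend the lipids in pure water at 30 mM total. Each mass is total concentration × volume × mole fraction × molecular weight, so 2 mL takes about 37.7 mg DOPC and 9.1 mg DPPS.
2. I will combine 5 µL with 1 µL of t-SNARE liposomes at roughly 400 µM lipid and 400 nM protein. That replaces fusing them in later.
3. The droplet goes over the aperture, and the cup lies horizontally in a vacuum desiccator for 60 minutes.
4. As soon as it is dry, I will mount it and fill the interior with 25 mM HEPES, 10 mM KCl, pH 7.4.
5. Dried lipid will be blocking the hole, so I will press firmly on the cup's top to drive a little buffer through.
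6. The cis chamber then gets 25 mM HEPES, 100 mM KCl.
7. I will reseal with a fine brush dipped in decane alone and let the bilayer form.
8. After exchanging the cis buffer to clear loose material, I need capacitance showing thinning and a quiet baseline before nanodiscs go in.

If I see multiple pores, I will reduce the t-SNARE. The old traces cannot be my control, because they differ in preparation as well as lipid. I will redo DOPS first, which also tests whether our proteins survive drying.

Support for this procedure is limited, decane remains in the membrane, and sealing does not prove that DPPS is there. I will check my suspensions using neuronal SNAREs and synaptotagmin-1, where 0.5 mM free calcium should enlarge and stabilize pores with DOPS but not DPPS.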